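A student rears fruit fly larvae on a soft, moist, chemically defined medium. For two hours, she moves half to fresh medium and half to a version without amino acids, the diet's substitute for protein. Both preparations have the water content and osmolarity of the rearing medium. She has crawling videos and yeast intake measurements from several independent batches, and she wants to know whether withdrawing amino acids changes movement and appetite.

Compare the two diet groups directly, and report any differences as effects of the amino acid-free diet.

**Question 1. Why is a direct comparison sufficient here?**

Extra controls for thirst are needed when the deprivation medium also takes water from the animals. That happens on 20% sucrose, which is about 0.58 M. Larvae held on it for 90 minutes drink more and speed up, and plain water brings their speed back down while they still lack protein. This student's media both match the rearing food in osmolarity and water content. Neither group has met an added osmotic load, so she has no reason to add a water recovery experiment.

**Question 2. How should she carry out the analysis?**

First, she should code the files so that she scores them without knowing the diet. Second, she should select the same interval in every video and divide each larva's distance traveled by the elapsed time. Third, she should express yeast intake per larva over a fixed feeding period. Fourth, she should average each measure by diet within each batch, because animals sharing a dish are not independent replicates. Finally, she should subtract the complete-diet mean from the deprived mean for every batch and report the average difference with a 95% confidence interval. A paired t-test is suitable if those differences are roughly normal.

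**Question 3. What may she conclude if both measures rise?**

She may conclude that two hours on the diet lacking amino acids increases both locomotion and appetite for yeast. Each claim rests on its own comparison with the complete diet, so she is not using appetite to explain speed. If only intake rises clearly, she should report increased protein appetite and give the interval for speed, showing how large a movement effect her data still allow.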